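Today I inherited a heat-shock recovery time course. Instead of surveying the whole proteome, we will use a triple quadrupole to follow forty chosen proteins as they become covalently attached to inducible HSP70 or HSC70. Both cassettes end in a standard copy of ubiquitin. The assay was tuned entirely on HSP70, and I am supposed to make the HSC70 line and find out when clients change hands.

That standard ubiquitin still has lysine 48. HSP70 may tolerate it, but HSC70 can lose nearly its whole catch, probably to the proteasome, and targeted detection cannot recover conjugates that are already gone. I could mistake flat traces for clients never transferring.

I will introduce K48R into both cassettes and their nonconjugating controls before making any lines, then redo the HSP70 baseline. The evidence is limited to one cell line and the mechanism is inferred, so I will add HOP and HIP peptides to confirm that trapping works here.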